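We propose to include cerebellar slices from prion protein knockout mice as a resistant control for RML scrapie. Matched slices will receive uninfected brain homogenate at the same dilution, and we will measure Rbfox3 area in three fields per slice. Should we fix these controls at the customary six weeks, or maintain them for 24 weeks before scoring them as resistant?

Review: Brain homogenate might itself injure tissue, but the matched exposure accounts for that.

Declaring resistance at a customary time is risky whenever a response could still be on its way. Horse neutrophils, for unknown reasons, give a late oxidative burst that looks feeble in a recording timed for other mammals. Likewise, wild-type CD1 slices look spared at six weeks, although they lose neurons from about day 140 and need comparing on days 140–168.

That error requires tissue capable of responding eventually. Knockout slices lack the protein from which new prions form, so no slow prion disease is developing in them. Another eighteen weeks would reveal none. Fix them at six weeks beside their matched controls and score them as usual, keeping some longer only if you need an age-matched comparison for susceptible slices harvested later.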